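How can a platelet lose half its pulling force and still look normal? I've been reading that mild inhibition of its motor protein, myosin, barely alters its outline or actin alignment, probably because building those takes little motor activity. Any outcome so cheaply achieved would be a poor gauge of what has been lost.

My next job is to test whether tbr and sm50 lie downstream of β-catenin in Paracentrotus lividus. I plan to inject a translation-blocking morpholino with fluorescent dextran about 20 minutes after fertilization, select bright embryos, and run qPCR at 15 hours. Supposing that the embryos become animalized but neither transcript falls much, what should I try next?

I'd be leaving some activity behind without asking how much my readout needs. Translation surges at fertilization, and the morpholino can't remove that protein. It is my equivalent of the uninhibited myosin, with transcript levels as the reassuring outline. I could wrongly strike both genes off the pathway. More inhibitor eventually distorts a platelet, but more morpholino won't undo finished translation.

Light-triggered blocks establish that, in this species, 20 minutes of production is enough for roughly control skeletogenic expression despite animalization. I'd expect direct injection at that time to behave similarly. The genes do depend on β-catenin, so I'll inject unfertilized eggs, then fertilize them, keeping zygote-injected and uninjected siblings. I'll sample at 10 and 15 hours. In both injected groups foxA and gcm should fall, but tbr and sm50 should disappear only after egg injection.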